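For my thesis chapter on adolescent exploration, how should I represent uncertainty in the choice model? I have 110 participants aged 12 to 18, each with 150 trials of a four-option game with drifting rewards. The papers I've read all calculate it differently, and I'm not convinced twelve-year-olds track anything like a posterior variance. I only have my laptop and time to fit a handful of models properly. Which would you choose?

I'd use trials since each option was last chosen. With drifting rewards, a Kalman filter's variance grows roughly linearly while an option goes unsampled, so this captures much the same thing while assuming only that a child notices "I haven't tried that one lately."

I'd fit five softmax models:

1. Start with a delta rule plus last-choice stickiness as the baseline.
2. Add a bonus on the square root of trials since last chosen, allowing negative weights. This is your main model.
3. Replace that model's stickiness with a decaying choice trace, fitting its weight and update rate, since lingering habits can masquerade as uncertainty avoidance. Prefer this version if it predicts better.
4. Fit a Kalman filter with a standard deviation bonus and the better stickiness term, fixing the noise parameters at the task's true values. This connects you to the literature and should win if participants update more after long gaps.
5. In your best model, base the bonus on how many distinct other options were tried since this one was last chosen (0 to 3). This is easy to track and can fit as well as Kalman uncertainty, though that's uncertain in adolescents, so compare by cross-validation.

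Fit hierarchically, with age as a continuous predictor of the parameters, including inverse temperature, so that noisiness isn't mistaken for directed exploration. In Stan, four chains with 1,000 warmup and 1,000 sampling iterations should run overnight or faster. Debug on ten participants first.

Before interpreting age effects, simulate your design and check parameter and model recovery. If recency, count and Kalman models prove indistinguishable, say so and report whether the age effect holds under each.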